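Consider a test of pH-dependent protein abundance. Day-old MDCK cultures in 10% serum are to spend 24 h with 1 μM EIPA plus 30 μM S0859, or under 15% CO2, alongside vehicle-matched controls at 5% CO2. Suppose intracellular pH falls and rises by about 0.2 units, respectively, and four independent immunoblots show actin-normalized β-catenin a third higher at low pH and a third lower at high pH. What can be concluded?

The first thing I would ask is whether a day of either treatment simply harms the cells. Dying cells can cleave β-catenin and lose junctions, which could mimic the decrease under CO2. However, the inhibitor doses are modest, a 0.2-unit shift is within the physiological range, and normalizing to actin largely cancels simple cell loss. A change of a third would need substantial damage, probably visible as rounding or detachment, and shared toxicity would not readily push β-catenin in opposite directions.

The treatments also differ from their controls in more than intracellular pH. At fixed bicarbonate, 15% CO2 acidifies the medium by roughly 0.5 units, while the inhibitors alter sodium transport, and vehicle matching cancels neither effect. Still, explaining your result this way requires two separate side effects that each happen to track the measured intracellular pH. That is possible, but less likely than one shared cause.

You can reasonably conclude that β-catenin abundance varies inversely with intracellular pH in these MDCK cells, supporting regulation by pH over this range. The blots do not tell you whether synthesis or degradation changes, whether β-catenin senses pH directly, or whether Wnt signaling follows. A cycloheximide chase would be a sensible next step.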